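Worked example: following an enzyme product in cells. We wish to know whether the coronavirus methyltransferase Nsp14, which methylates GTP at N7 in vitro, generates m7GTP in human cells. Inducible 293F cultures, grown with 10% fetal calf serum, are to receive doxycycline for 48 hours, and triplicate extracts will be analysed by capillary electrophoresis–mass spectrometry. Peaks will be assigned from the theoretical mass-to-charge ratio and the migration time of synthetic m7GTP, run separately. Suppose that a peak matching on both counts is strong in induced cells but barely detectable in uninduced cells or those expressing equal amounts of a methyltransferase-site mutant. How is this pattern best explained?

My first question is whether the peak really is m7GTP. Other methylated GTP isomers have the same mass, and migration times can drift between a clean standard and a cell extract. However, N7 methylation gives the base a positive charge, which should help distinguish it electrophoretically from ribose-methylated or other base-methylated forms. An impostor would have to match both properties and also depend on the active site of a known N7 methyltransferase. I find that unlikely, although spiking an extract with the standard would be an easy confirmation.

I next consider whether the product could arise indirectly. Nsp14 also methylates RNA caps and disturbs host RNA metabolism, so cap breakdown might release methylated nucleotides that are then phosphorylated. The mutant does not exclude this, because it would lose those effects too. Still, GTP is abundant in cells, the methyl donor S-adenosylmethionine is available, and the enzyme already performs this reaction in vitro. Cap turnover might contribute, but I have no reason to favour it as the main source. Doxycycline, serum and the burden of protein expression cannot explain the difference, since the equally expressed mutant shares them.

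I conclude that Nsp14 generates m7GTP in these human cells through its methyltransferase activity, most probably by directly methylating free GTP. The faint signal in the controls is compatible with background, ordinary cap turnover or, in uninduced cultures, slight leaky expression.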